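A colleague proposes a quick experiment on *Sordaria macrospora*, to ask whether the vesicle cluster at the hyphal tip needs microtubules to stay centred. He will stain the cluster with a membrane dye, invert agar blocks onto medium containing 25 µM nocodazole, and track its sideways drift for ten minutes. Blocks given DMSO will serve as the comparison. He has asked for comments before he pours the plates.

A hasty result could declare centring independent of microtubules when the microtubules had never been removed. Nothing in the plan would reveal that failure.

The concern comes from the related *Podospora anserina*, where bundles in this kind of mount tolerate up to 175 µM nocodazole but largely vanish, and quickly, at 350 µM. The supporting images were not scored numerically, and findings are inconsistent between labs. *Sordaria* may or may not behave similarly, so he should test the dose before adopting either number.

He needs a tubulin reporter in his own strain and mount. He should compare about 30, 100, 175 and 350 µM with equal DMSO in the controls, viewing surface and buried hyphae at the start and after 15 to 30 minutes. In the tracking experiment, he should include only tips whose bundles have given way to diffuse fluorescence, and state how many failed.

I recommend going ahead once that is added. He should keep a low dose if it clears the tips, and if 350 µM proves necessary, pair it with a washout test of recovery.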